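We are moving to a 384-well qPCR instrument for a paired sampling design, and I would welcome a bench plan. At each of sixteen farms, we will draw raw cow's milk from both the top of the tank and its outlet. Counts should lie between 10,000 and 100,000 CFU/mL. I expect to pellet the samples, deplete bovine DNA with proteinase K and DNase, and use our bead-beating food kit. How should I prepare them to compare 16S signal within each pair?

Make one change at the very beginning: put EDTA into the milk before you pellet it. EDTA captures the calcium holding casein micelles together. The familiar practice of spinning first and briefly clearing the pellet with a small dose gives a weaker signal in host-depleted raw cow's milk. Using ten times as much in the whole milk gains you nearly two cycles. That advantage comes from sample preparation, so pairing and plate format do not change the advice.

1. Measure out 45 mL of each milk and mix in 2.0 mL TE plus 3.0 mL of 0.5 M EDTA, pH 8.0.
2. Centrifuge for 20 minutes (13,000 × g, 4 °C). Skim away the fat and take up the sediment in roughly 1 mL of its own supernatant.
3. Pellet again for 1 minute at 16,000 × g, and remove all but 100 µL of liquid.
4. Pipette in 880 µL quarter-strength Ringer's solution and 20 µL of 20 mg/mL proteinase K. Shake at 350 rpm and 55 °C for half an hour.
5. Collect the cells at 5,000 × g for 5 minutes. Throw away the liquid, which carries freed bovine DNA.
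6. Suspend the cells in 80 µL water, 10 µL 10X DNase reaction buffer containing MgCl2 and 10 µL of 1 U/µL DNase I. Shake at 350 rpm and 37 °C for 20 minutes, then stop the enzyme with 10 minutes at 85 °C.
7. Use a modified PowerFood extraction, with lysozyme, mutanolysin and proteinase K going in before the bead-beating.

Host depletion will leave you around a tenth of the total DNA, with bacteria making up more of it. Prepare all thirty-two samples with EDTA ahead of the first spin, and run each farm's top and outlet extracts on the same plate.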